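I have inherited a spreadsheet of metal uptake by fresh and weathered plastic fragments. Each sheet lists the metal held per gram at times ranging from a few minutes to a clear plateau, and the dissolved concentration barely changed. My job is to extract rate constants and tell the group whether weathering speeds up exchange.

These curves arise as metal enters the polymer, often rushing in while diffusion layers develop and then settling toward equilibrium. An exponential pinned at zero could look fine yet inflate k as much as tenfold, unevenly enough to reverse the weathering effect.

I will therefore fit loading with q = qe − (qe − q0)exp(−kt), estimating the plateau qe, early uptake q0 and rate constant k. I must also delete the (0,0) row, which would drag q0 down again. I will trust the pinned fit only if q0 is negligible and both constants agree.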